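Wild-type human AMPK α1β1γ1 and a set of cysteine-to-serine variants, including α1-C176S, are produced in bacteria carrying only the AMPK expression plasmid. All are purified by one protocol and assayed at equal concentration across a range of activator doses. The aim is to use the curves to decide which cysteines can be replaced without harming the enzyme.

Cys176 sits in the activation loop, and this host supplies no upstream kinase. Those two facts determine how the curves arise.

Without an upstream kinase, Thr172 stays unphosphorylated. Any β1-Ser108 autophosphorylation must then come from Thr172-independent activity. Wild-type has enough to modify a little over half its molecules, while C176S leaves the site essentially empty. Because pSer108 stabilises the drug pocket, a flat A-769662 curve follows even for correctly folded mutant. Equal protein concentration does not mean equal amounts of responsive enzyme.

It follows that supplying pThr172 should restore responsiveness by allowing Ser108 autophosphorylation. Blot the untreated proteins for both phosphates and total α1 and β1. Incubate all variants and wild-type with CaMKK2 and MgATP until neither phosphate increases, then repeat the curves. C176S should now respond to A-769662 and AMP individually.

It also follows that untreated C176S offers functional, Ser108-unphosphorylated enzyme without phosphatase treatment. Support for this pattern is limited, so let your blots establish it, and assume nothing about the other cysteines.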